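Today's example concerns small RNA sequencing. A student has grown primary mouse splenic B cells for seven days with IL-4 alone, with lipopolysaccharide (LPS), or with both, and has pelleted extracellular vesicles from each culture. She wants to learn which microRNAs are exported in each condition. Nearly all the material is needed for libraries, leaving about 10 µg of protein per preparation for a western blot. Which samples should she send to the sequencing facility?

Her microRNA comparison depends on which samples survive that blot, so think carefully about the antibody. She should probe every group for CD9.

Many of you would pick CD81, because B cells carry it on their surface. But the tetraspanins you can detect in their vesicles change with the stimulus. With IL-4 alone, CD9 shows up reliably, while CD81 and CD63 do not. LPS makes CD81 strong, and LPS plus IL-4 makes CD63 strong too. If she demands CD81, she may discard her entire IL-4 group, and with it her baseline.

So she runs the samples non-reduced, beside cell lysate and cell-free medium processed identically, since serum can contribute CD9. She cuts the membrane near 50 kDa, probing below for CD9 and above for calnexin. A sample goes forward if its CD9 clearly exceeds the medium control and it lacks calnexin, provided the lysate shows calnexin.

The evidence for this pattern is limited and qualitative, so she should pilot the antibody on each group. Remember also that passing doesn't guarantee a good library.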